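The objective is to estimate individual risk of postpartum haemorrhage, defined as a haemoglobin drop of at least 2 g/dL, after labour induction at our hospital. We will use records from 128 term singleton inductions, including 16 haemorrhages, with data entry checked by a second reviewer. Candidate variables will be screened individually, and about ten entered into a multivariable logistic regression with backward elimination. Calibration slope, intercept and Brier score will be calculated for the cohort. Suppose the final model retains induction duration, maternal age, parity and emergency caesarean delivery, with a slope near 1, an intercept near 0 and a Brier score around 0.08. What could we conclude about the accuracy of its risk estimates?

Let's ask what these numbers respond to. We fit the model to 128 women and then compare its predictions with the outcomes of those same women. Maximum likelihood has already chosen coefficients that make predicted events total the observed events and that cannot be improved by rescaling. A calibration slope of 1 and an intercept of 0 therefore follow automatically. If every predictor were random noise, we would get the same two values.

The Brier score carries a little more information, but it needs a baseline. With 16 events in 128, giving everyone a risk of 12.5% scores 0.125 × 0.875, or about 0.109. Our 0.08 is roughly a 27% improvement, measured on the data used to choose the model.

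How much could chance supply? We have 1.6 events per entered variable, and fewer still once we count everything screened. Screening and backward elimination keep whichever variables happen to fit those 16 women, and exaggerate their coefficients. As a rough estimate, noise alone could bring the score down to 0.09 or 0.10, which is a large share of our gain. Emergency caesarean may well carry real signal, but these figures can't tell us how much of the fit is real. Checking data entry doesn't help with this.

So we can conclude only that the model fits its own development data, and the accuracy of its individual risks remains unestablished. In new women, we should expect a slope well below 1, high risks overstated, low risks understated and a worse Brier score. We should bootstrap the whole procedure, including screening and elimination, to estimate that optimism, and preferably use a few prespecified predictors with shrinkage. Before clinical use, we need a much larger development sample and validation in separate patients, ideally including at least about a hundred haemorrhages.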